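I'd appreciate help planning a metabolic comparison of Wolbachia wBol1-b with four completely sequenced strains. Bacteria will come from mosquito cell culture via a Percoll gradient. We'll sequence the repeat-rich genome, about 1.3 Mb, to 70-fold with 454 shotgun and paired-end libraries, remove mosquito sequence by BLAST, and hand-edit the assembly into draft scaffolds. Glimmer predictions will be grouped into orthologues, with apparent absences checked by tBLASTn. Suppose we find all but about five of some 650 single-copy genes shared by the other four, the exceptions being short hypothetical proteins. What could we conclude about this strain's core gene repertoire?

I make that about 645 of 650 genes, or over 99%, so I first wonder whether the draft could distort the count. Gaps in a repeat-rich genome fall mainly at mobile elements and duplicated sequence, while single-copy genes should assemble well at 70-fold coverage. Gaps or overzealous mosquito filtering could hide a few genes, but could hardly create hundreds of convincing Wolbachia orthologues.

The five exceptions carry little weight. Short hypothetical proteins are inconsistently predicted and can escape even tBLASTn, and some may not be real genes. I also consider 454 homopolymer errors, which can make intact genes look frameshifted. That matters for claiming a particular pseudogene, which I would confirm by Sanger sequencing, but hardly affects presence.

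I would conclude that wBol1-b retains essentially the whole shared single-copy core, with no evidence of losing any known core metabolic function, and that the assembly is nearly complete for such genes. The five should be reported as undetected, pending a search of the unfiltered reads or PCR across their expected positions. Its core metabolism is probably very similar to that of the other strains, and distinctive features are best sought among accessory genes.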